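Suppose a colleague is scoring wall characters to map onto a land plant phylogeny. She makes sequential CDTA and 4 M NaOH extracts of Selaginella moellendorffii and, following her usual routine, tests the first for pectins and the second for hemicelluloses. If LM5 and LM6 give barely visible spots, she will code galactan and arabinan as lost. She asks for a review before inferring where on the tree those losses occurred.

Those codes could create evolutionary losses that never happened. In this spikemoss, galactan, arabinan and homogalacturonan signals can lie mainly in the NaOH extract, which her routine never tests for pectin. She should probe both extracts with LM5, LM6 and JIM5, which still binds there despite the removal of methyl esters. Patterns vary among plants, so any untested species on her tree needs pectin and hemicellulose antibodies on both extracts too. A faint spot from one extract never establishes absence. She should leave these characters unscored until the alkali readings are in.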